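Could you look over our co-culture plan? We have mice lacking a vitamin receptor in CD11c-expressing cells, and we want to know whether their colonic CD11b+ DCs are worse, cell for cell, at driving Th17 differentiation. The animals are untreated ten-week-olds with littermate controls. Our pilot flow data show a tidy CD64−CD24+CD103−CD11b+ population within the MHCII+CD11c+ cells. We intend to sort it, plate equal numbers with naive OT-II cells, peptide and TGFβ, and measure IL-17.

Change the sort first, because equal numbers from that gate need not contain equal numbers of DCs. In colon, about 30% of it is CD14+. Some of those cells are Th17-inducing DCs, and others are atypical macrophages that induce Th17 cells poorly. The macrophages lack CD64, F4/80, CD88 and CX3CR1, so a higher share of them in your mutants could mimic a DC defect. Removing everything CD14+ would discard DCs you want to test.

1. Take the same colon segment from every mouse. Both CD14+ subsets are abundant distally, and the macrophages are also prominent proximally.
2. Add both CD14 and CD26, keeping CD14 out of the dump channel. CD88 helps too, since it marks ordinary macrophages and transitioning monocytes more brightly than CD64.
3. From live, lineage-negative CD45+MHCII+ cells, exclude anything expressing Ly6C, CD64 or CD88. Gate CD11c+CD24+ cells, then CD103−CD11b+ cells.
4. Plot CD14 against CD26. Set boundaries with staining controls, using CD103+ DCs as the CD14−CD26+ reference and conventional macrophages as the CD14+CD26− reference.
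5. Sort CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− macrophages into separate tubes.
6. Compare genotypes within each DC subset at equal cell numbers, and run the macrophages alongside.
7. Calculate recovered DCs as the parent gate count multiplied by the fraction in the two CD26+ gates. Measure this fraction in each mouse instead of subtracting 30%.

The scheme rests on one laboratory's resting adult mice and still awaits precursor tracing and full transcriptional profiling, so verify it in your controls. The DCs should look dendritic, phagocytose weakly and induce IL-17, whereas the macrophages should be vacuolated and readily ingest zymosan. FLT3L deficiency or Zbtb46-directed ablation should remove half or more of the DCs while largely sparing the macrophages. IRF4 or CCR2 dependence cannot separate the CD14+ subsets, because both need both.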